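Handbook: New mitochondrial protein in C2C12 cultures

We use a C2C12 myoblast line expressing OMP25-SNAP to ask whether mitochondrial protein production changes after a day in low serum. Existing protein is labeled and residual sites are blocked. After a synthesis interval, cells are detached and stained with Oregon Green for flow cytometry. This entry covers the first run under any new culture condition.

1. Test signal stability before adopting a warm dye washout. In activated mouse CD8+ T cells, autophagy can erode this signal within 30 minutes to two hours, making fast turnover resemble low synthesis. Whether myoblasts behave similarly needs checking.
2. After staining, wash two or three times at 4°C and read immediately from ice. This gives the synthesis estimate least affected by later clearance.
3. Confirm that the signal clearly exceeds tag-negative and freshly blocked controls, because free dye may remain. Add washes or reduce dye if necessary.
4. Immediately place parallel aliquots at 37°C with vehicle or 20 nM bafilomycin A, and read at 30, 60 and 120 minutes. Loss slowed by the drug implicates lysosomes, even when protection is incomplete.
5. Calculate retention as S(t)/S(0), where S is median fluorescence minus the time-matched tag-negative median. Do this separately for each serum condition and old-label subset, since unequal loss biases even identically timed samples.
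6. Keep the standard washout if specific signal is stable. If it falls, compare production using S(0) and report retention separately.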